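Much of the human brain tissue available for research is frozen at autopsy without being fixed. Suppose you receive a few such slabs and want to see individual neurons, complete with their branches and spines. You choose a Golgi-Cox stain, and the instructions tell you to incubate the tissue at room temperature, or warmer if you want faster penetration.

With this material, put the jar in ice water instead. Warmth lets thawed, unfixed brain digest itself, probably before the stain arrives, so room temperature may show only around a quarter as many neurons. Immerse barely thawed 3 mm slabs in chilled solution and keep them iced and dark for about 30 days, renewing the solution after one day and then roughly weekly. You give up some visible dendritic length and gain many cells and spines. The evidence is limited and mostly cerebellar, so compare temperatures on adjacent pieces of your own tissue.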